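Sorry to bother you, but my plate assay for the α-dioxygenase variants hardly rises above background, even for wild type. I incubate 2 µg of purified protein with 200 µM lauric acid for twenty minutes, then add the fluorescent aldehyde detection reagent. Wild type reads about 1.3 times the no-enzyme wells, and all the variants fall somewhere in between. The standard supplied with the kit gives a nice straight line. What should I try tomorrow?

Run a standard curve of undecanal, your actual product, first. Many kits respond well to their small, soluble standard but poorly to fatty aldehydes, which also stick to plastic and evaporate.

Prepare 0 to 200 µM from a fresh DMSO stock in both kit buffer and your reaction mix without enzyme. Also carry a 50 µM spike through the full incubation with boiled enzyme. A weak signal in both buffers means the kit is unsuitable. A weak signal only in your mix means interference, often from Tris or thiols, so lower the Tris concentration or desalt to remove thiols. Losing only the incubated spike suggests adsorption or evaporation, so use capped glass vials. If the blanks are high, try fresh detergent and omit glycerol, as both can contain aldehydes.

If undecanal reads well, turnover is the problem. On the same plate, try 2, 10 and 20 µg of wild type for 5 and 20 minutes, with matching boiled controls, and compare myristic acid, often a better substrate. Phosphate, PIPES, HEPES and MOPS can inhibit some α-dioxygenases, so if your reaction runs in one of these or in kit buffer, compare Tris at the same pH, with undecanal standards in each. Check for a Soret peak near 410 nm, and reconstitute with hemin if it is weak.

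Your fallback is to extract a 1 mL wild-type reaction with hexane and measure undecanal by GC, or to follow oxygen uptake. Either also lets you compare buffers if Tris upsets the kit. Save the variants until wild type reads at least five times background and scales with enzyme amount.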